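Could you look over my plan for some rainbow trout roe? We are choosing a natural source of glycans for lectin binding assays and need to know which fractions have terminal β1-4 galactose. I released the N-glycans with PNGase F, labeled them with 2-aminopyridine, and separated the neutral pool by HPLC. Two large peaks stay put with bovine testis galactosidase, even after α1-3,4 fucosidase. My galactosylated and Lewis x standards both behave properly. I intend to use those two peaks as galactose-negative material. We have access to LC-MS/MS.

Please hold off on using them as negatives. In zebrafish eggs, Lewis x can be capped by an additional galactose linked β1-4 to its own galactose. The cap resists bovine testis galactosidase and blocks α1-3,4 fucosidase, so a galactose-terminated glycan can survive your whole sequence. Neither of your standards tests for this. The observation is qualitative and does not establish what your trout peaks contain, so check them as follows.

1. Assign each composition by LC-MS. With your label, [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076.

2. Subtract three core mannoses and one galactose per antenna. Your released glycans have two core GlcNAc residues, so Hex5HexNAc4dHex2 fits two Lewis x antennae. One or two more hexoses suggest caps, although extra mannose or other branching can mimic them.

3. Test a β1-4-specific galactosidase on an authentic Galβ1-4Gal glycan. This control matters most, because without it another unmoved peak tells you nothing about the cap. The pneumococcal enzyme is a candidate that still needs this test.

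4. Digest aliquots beside inactive-enzyme controls. Losing 146 Da with fucosidase and then 162 Da with galactosidase supports an ordinary, uncapped fucosylated antenna.

5. Fragment the resistant peaks and any partial products. A Hex2HexNAc1dHex1 antenna ion supports a cap without proving its linkage.

6. If your enzyme passed step 3, apply it first, follow with fucosidase, and finish with galactosidase. Each capped antenna should lose 162, 146, and 162 Da in turn. If no enzyme passed, compare with authentic standards or use methylation analysis and NMR.

7. Score "present" on linkage-specific digestion or independent structural evidence. Score "absent" only if composition, structure, or digests validated on both capped and fucosylated antennae exclude it for every peak in the fraction. Label the rest "resistant, unresolved," and keep them out of your negative controls.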